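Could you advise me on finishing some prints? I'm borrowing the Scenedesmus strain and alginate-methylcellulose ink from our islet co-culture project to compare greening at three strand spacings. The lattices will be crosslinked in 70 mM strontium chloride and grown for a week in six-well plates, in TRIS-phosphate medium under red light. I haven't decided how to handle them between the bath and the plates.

It's sensible to ask, because the liquid that cells meet just after processing can affect their survival days later. Printed Scenedesmus can slowly die when it goes directly from strontium into RPMI-based medium, which is why co-culture prints get five minutes in TRIS-phosphate first. The cause is unknown, but the trouble arises on entry into mammalian-type medium.

Your lattices are going into TRIS-phosphate and staying there. They meet their own medium at once, and prints handled that way do well without a separate soak.

Crosslink for ten minutes, remove the strontium, and put each lattice straight into its well with enough TRIS-phosphate to cover it. Use the same volume for all three spacings, and start the incubation.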